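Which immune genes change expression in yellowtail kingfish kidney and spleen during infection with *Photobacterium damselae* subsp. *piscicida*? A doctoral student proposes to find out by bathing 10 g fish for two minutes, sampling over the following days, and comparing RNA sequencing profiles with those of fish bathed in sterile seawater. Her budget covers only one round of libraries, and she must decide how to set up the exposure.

**1. What would most people try first, and why does it fall short?**

Most would choose a strong bath and call every exposed fish infected. Yet this bacterium, which kills readily when injected, gets through skin and mucus poorly. Some intact kingfish die after two minutes of exposure, but survival remains relatively high and does not track concentration consistently from 10⁴ to 10⁷ CFU/mL. She could spend her budget on fish with little or no internal infection and mistake their profiles for a weak immune response.

**2. What should she do instead?**

She should secure entry and then select a dose. After obtaining ethical approval, she anesthetizes each fish, makes one 1–2 mm scalpel cut on the tail, and immerses it for two minutes. She first does this across a concentration series in unvaccinated fish from her cohort, choosing a dose that gives enough disease while leaving live fish for her sampling times.

In the main experiment, controls receive the same anesthesia and cut, then a sterile bath and their own tanks. Sampling them on the same schedule keeps responses to injury from being attributed to infection. She cultures tissue from each sampled fish as she preserves kidney and spleen for RNA.

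**3. Is that sure to work?**

For one isolate in 10 g kingfish, she can rely on the cut to give dose-dependent mortality, high at the upper concentrations. With another isolate, it is something to try and check. She would compare small cut and uncut groups in separate tanks, using the same anesthesia and her highest planned dose. Enough culture-confirmed disease in cut fish alone shows that entry limits her model, whereas enough in uncut fish lets her use a plain bath.

She should write the tail cut into her application and complete the titration before ordering any libraries.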